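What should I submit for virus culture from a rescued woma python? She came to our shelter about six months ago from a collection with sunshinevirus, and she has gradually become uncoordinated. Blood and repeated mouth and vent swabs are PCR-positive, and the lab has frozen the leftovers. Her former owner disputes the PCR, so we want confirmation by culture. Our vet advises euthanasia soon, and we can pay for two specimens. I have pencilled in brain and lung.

**Best answer**

I would change both. Ask for her highest-load oral-cloacal swab and a pool of liver and kidney.

Months into this infection, the places that look worst are poor guides to where virus can be recovered. Brain with obvious lesions and lung with inclusions can both be negative in culture, for reasons that remain unsettled. Meanwhile, the snake keeps shedding in amounts that rise and fall. That makes those frozen leftovers your best asset, because you can pick a date when she was shedding heavily.

Here is what to arrange with your vet and the lab.

1. Have the lab keep every stored swab. Continue weekly combined oral-cloacal swabs into buffered saline, or take several now if euthanasia cannot wait. Freeze part of each.
2. Compare their qPCR loads, right back to her arrival, and choose the strongest. There is no established cutoff, and a swab from her final day may do less well than an old one.
3. Ask for that fluid to be vortexed, clarified and put through a 0.45 µm filter. Together with antibacterial and antifungal agents in the medium, this controls the contamination that puts people off swabs.
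4. Have liver and kidney from the necropsy homogenised together and clarified for the second culture. Freeze some spare tissue, and send brain and lung for histology.
5. The lab should use viper heart cells, passage about weekly, watch for syncytia and confirm by supernatant qPCR, with uninfected snakes' samples as controls.

If neither grows, spend any further money on another strong swab. Negative organs would not clear her, especially with repeatedly positive swabs and positive blood.

Be aware that this advice has a thin evidence base, in carpet pythons, and womas could differ. Keeping spare material lets the lab check other specimens if needed.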